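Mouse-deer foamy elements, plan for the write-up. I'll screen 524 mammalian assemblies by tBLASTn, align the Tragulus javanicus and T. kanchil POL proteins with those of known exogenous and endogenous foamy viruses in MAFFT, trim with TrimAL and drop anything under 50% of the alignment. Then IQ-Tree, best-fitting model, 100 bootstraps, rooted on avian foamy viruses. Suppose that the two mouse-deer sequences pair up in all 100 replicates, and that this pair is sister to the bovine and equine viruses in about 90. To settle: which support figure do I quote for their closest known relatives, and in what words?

If I ended up naming the wrong relatives despite good support, where would the error have entered? Resampling POL columns cannot reveal that another gene has a different history, so I think first of recombination. To overturn the statement, an exchange would have to involve a substantially different foamy lineage. Foamy viruses do recombine, notably in env, but mostly among close relatives, and a grouping of mouse-deer elements with other ungulate viruses is biologically unsurprising. Nothing here suggests a distant exchange, and naming POL in the claim covers that limit.

Could my length filter have discarded a closer relative? A short endogenous fragment might be lost, and the bootstrap would never show it. That is possible, but it would not undo the relationship among the retained sequences, so I would simply say that the comparison concerns those sampled.

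That leaves matching each number to its branch. The 100 supports the two mouse-deer sequences being each other's closest relatives. Their relationship to other viruses rests on the branch uniting that pair with the bovine and equine viruses, which has about 90.

I would therefore quote the 90, using the exact value from that branch, and write: "In the maximum-likelihood POL phylogeny, the T. javanicus and T. kanchil elements formed a clade (100% bootstrap support) that was sister to the bovine and equine foamy viruses (90%; 100 replicates), their closest known relatives among the sequences analysed." That is good support, and I would name the bovine and equine viruses jointly, since the tree favours neither one.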